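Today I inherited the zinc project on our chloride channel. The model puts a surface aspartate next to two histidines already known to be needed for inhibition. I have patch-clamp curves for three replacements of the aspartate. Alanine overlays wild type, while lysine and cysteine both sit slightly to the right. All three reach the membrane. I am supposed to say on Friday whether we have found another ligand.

I'm tempted to count two votes against one, but lysine can act from afar and cysteine can make its own contact. Neither shows that aspartate binds zinc. Removing the side chain changed nothing, so on Friday I'll call it dispensable and the contact doubtful, though sites sometimes survive losing a ligand. Next I'll reconsider the loop, mutate neighbouring candidates and hunt for a zinc-bound structure. Other groups' findings vary, so I need to check here whether the residues nearest zinc are the ones whose removal weakens inhibition.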